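A bottle of oxygenated lake water can make methane faster after receiving BES, an inhibitor of methanogens. Photosynthetic bacteria may be responsible. I note that even an unchanged rate is ambiguous, because stimulation of one source could cancel inhibition of another.

My other reading concerned fibroblasts, where the calcium channel blocker nifedipine can produce a calcium signal of its own, perhaps through a surface receptor. If that signal keeps growing, it can cover up real block. Both drugs can add to the very quantity they should reduce.

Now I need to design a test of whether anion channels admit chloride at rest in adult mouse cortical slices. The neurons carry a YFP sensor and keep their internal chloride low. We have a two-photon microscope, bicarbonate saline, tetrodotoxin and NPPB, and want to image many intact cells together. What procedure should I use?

Simply looking for a fall would leave me with the lake bottle's ambiguity. NPPB could reduce one inflow while strengthening another: in hippocampal cultures it depolarizes neurons and raises their chloride signal, probably through unblocked routes. The parallels supply only the pattern, and I can only suspect it in slices. Still, I could misread a flat trace as no channels, and a rising one as acid.

Because the blocker itself may drive chloride in, I'll image its whole wash-in against vehicle, then repeat after equilibrating slices in gluconate saline with roughly 8 mM chloride. A rise that needs external chloride would support influx. I'll check pH too, as substitution can change it, and measure NPPB's effect on membrane potential through gramicidin patches before interpreting either trace.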